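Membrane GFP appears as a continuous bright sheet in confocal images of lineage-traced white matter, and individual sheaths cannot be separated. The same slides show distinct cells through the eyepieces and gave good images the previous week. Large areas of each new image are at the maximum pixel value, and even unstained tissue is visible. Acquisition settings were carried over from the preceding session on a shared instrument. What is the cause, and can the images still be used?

The images are saturated, almost certainly because the inherited laser power or detector gain is too high for your sample. Sheaths and the gaps between them all reach the maximum value and merge, while amplified autofluorescence makes unstained tissue visible. The normal view through the eyepieces shows that the slides are fine.

These images cannot support measurements of intensity, labeled area, or sheath number and length. Clipped values were never recorded, so neither contrast adjustment nor deconvolution will recover them. Keep the files for locating your fields, and reimage as follows.

1. Open a good raw file from last week and reload its settings, usually with a Reuse or Apply command. Confirm the objective, laser power, gain, offset, pinhole and emission window, since not everything is always restored.

2. If that file is unavailable, start with the 488 nm laser at about 0.5 to 2%, a pinhole of 1 Airy unit and detection at 500 to 550 nm. Try 600 to 700 V on a conventional photomultiplier.

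3. Turn on the range indicator and focus through your brightest white matter. Lower power and gain until the brightest sheaths reach about three quarters of the range, keeping background just above zero. Unstained tissue should now be nearly black.

4. Acquire at 12 or 16 bits with a 40x or 63x oil objective, roughly 0.1 µm pixels and 0.3 to 0.5 µm z steps. Inspect single planes, because maximum projections can merge even well exposed sheaths.

5. Save the configuration, load it at every session and hold it constant across the groups being compared.

If last week's settings still saturate, ask the facility manager to test a reference slide and check whether a laser or detector has been serviced. Also look for bleached rectangles where you scanned. If you find any, use adjacent sections for intensity measurements.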